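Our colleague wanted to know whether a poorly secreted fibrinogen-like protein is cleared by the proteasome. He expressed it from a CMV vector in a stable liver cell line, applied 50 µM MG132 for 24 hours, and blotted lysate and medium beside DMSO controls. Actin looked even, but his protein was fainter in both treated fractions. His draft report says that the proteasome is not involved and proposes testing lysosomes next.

The conclusion assumes that synthesis stayed constant, which he never checked. A day of concentrated MG132 can reduce even a CMV-driven transcript, leaving severalfold less protein inside and outside the cells. Long-lived actin would not reveal this.

His first job is to measure transgene mRNA under the blotted conditions. He should use DNase, include controls without reverse transcriptase, verify reference stability at equal RNA input, and calculate 2^(−ΔΔCt). If the message fell along with the protein, proteasomal degradation remains an open question. He should also blot the insoluble pellet, where missing protein may have collected.

Next, he should try 1–10 µM for 2–8 hours, choosing the gentlest exposure that builds up polyubiquitin without costing viability or transcript. A short chase can then measure turnover, with slower loss under both MG132 and epoxomicin supporting a proteasomal route.

The reversal is thinly documented, and its mechanism is unsettled, with toxicity still a possibility. An unrelated reporter in the same vector would help, since loss of its mRNA would suggest a promoter-level or global effect.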